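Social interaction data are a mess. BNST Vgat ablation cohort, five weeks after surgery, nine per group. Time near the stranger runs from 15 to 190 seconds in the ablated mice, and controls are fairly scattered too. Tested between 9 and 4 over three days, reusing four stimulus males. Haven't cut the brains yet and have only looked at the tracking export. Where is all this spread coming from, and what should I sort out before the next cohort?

My guess is ordinary assay noise, amplified by stimulus males and test time since controls scatter too, with uneven ablation on top. Work through it in this order:

1. Watch the extreme videos for tracking swaps, climbing or aggression, and hand score sniffing blind.
2. Plot scores by stimulus male, his prior uses, hour and day. Clustering in both groups implicates the procedure.
3. Check videos for twitching, clonus or prolonged stillness. This ablation can cause seizures by five weeks, possibly triggered by a new arena, which would lower scores. Video misses subtle ones, so record EEG during a retest before blaming sociability.
4. Cut the brains and quantify Vgat loss blind by in situ hybridization, setting exclusion criteria first. Scores tracking cell loss implicate the lesion.

Next time, test within a three hour window, habituate stimulus males to the enclosure, rest them between trials, and balance them across groups. Include an empty enclosure baseline and EEG, and plan on 12 to 15 per group after surgical misses.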